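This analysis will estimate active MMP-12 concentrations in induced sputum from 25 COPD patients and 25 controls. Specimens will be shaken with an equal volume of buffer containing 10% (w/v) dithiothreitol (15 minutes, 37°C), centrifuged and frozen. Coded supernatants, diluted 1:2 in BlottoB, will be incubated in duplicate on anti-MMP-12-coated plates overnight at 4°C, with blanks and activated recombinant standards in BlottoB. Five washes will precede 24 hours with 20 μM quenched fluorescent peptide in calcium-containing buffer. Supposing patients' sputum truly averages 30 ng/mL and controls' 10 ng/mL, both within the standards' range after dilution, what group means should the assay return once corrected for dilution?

Recovering the true means requires the enzyme in processed sputum to be captured and to work as well as the standards do, and only the sputum sees dithiothreitol. At 10% (w/v), DTT is about 650 mM. Mixing with sputum gives about 325 mM, and dilution in BlottoB still leaves about 160 mM on the plate overnight. That is a hundred times the usual sputum treatment, which uses 0.1% DTT.

At this concentration, DTT should reduce the capture antibody's disulfide bonds and substantially compromise binding, even in the cold. It also binds zinc, which MMP-12 needs for catalysis, and can reduce the disulfide in its hemopexin domain. Millimolar concentrations can already inhibit MMPs, so the exposure here is far beyond marginal. Five washes will remove the DTT, but they will also remove any uncaptured enzyme, and calcium in the assay buffer will not replace lost zinc. The standards escape all of this, so the curve will look healthy while the samples read low.

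Other sputum components, such as mucins and endogenous inhibitors, could also reduce recovery, but dilution and washing should make their effect secondary to that of the DTT.

You should expect both means to fall far below 30 and 10 ng/mL, most likely near the blank or below the quantification limit, with no dependable threefold difference. Dilution correction cannot repair that. Check whether the protocol meant a 10% dilution of a commercial DTT concentrate, which gives roughly 0.1%. Before processing the study specimens, switch to that level or lower, or use a DTT-free saline extraction. Give the standards the same treatment, and confirm recovery of active MMP-12 spiked into sputum before processing, since even the usual DTT concentration may cost some signal.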